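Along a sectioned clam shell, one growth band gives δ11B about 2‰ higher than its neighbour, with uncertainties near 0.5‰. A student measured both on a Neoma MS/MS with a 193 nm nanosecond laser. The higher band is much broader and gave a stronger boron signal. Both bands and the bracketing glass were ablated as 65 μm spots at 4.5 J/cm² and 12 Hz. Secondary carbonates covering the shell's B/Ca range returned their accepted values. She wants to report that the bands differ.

Question 1. When does beam size inflate carbonate δ11B on this instrument?

Answer. It does so when the carbonate is ablated with a wider beam than the glass used to bracket it.

Question 2. Could that explain the higher band?

Answer. It could not, because every spot was 65 μm under identical laser conditions. A broader band or a stronger signal does not create a mismatch in beam size.

Question 3. What should she do next?

Answer. She should subtract one bracketed value from the other, propagate the uncertainties as usual, and report the difference as a real feature of the shell.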